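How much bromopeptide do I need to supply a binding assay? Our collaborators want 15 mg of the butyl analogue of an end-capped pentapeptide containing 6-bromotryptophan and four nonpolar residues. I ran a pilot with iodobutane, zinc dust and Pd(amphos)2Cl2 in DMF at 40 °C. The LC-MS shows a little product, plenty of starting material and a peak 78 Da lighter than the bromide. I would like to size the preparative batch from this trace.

Most people would scale up to cover the low yield, adding heat and catalyst for good measure. That probably just wastes peptide. Hydrophobic pentapeptides can dissolve poorly in neat DMF, which goes with stalled coupling and bromine loss. Your lighter peak fits the debrominated peptide.

Repeat the pilot in anhydrous 3:2 DMF/DMSO, checking dissolution at your working concentration. DMSO dissolves such peptides and the coupling tolerates it, but it works best as the minority solvent. These proportions rest on limited evidence, so try 3:1 alongside if you can.

Degas the peptide solution with argon for 30 minutes. Put acid-washed, dried zinc (4.4 equivalents) and catalyst (10 mol%) under argon, then add solvent, iodobutane (four to five equivalents) and the peptide solution. Purge for five minutes, seal and stir vigorously at 40 °C for 24–48 hours.

Aim for 80–90% product and under 10% debromination at 220 nm. Purify by HPLC, then divide the moles of analogue required by the fractional isolated yield to get the moles of bromopeptide you need.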